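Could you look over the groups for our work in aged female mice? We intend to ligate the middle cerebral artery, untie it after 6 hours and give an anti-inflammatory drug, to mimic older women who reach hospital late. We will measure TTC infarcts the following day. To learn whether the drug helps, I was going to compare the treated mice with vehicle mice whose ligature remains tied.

Add vehicle mice untied at 6 hours, because reopening may itself change the outcome. In adult male spontaneously hypertensive rats with snares, release that late yields 24-hour infarcts roughly half again as large as permanent ones, though release at 2 to 4 hours does not. Labs differ on this, and it needs checking in female mice. If it holds, your present design could hide a benefit or suggest toxicity.

Begin by randomly assigning untreated mice to real or sham release at 6 hours. Watch for returning flow, keep anesthesia and feeding alike, and record glucose beforehand. Collect all brains 24 hours after ligation. With the groups masked, total (contralateral area − surviving ipsilateral area) × slice thickness, and record swelling separately.

Larger infarcts after release would call for follow-up at 7 days or later before you describe them as additional tissue loss. With confirmed reflow and no increase, you can stop allowing for one.

For the drug experiment, retain the tied group and make the untied vehicle mice your primary control.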